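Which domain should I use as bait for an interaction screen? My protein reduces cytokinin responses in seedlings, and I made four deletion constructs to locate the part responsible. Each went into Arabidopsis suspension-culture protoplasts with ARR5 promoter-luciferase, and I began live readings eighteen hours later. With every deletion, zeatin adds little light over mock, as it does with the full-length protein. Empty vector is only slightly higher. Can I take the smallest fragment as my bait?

You could end up screening with an inactive fragment, because every construct looks inhibitory when even empty vector barely responds. By eighteen hours, high basal light, presumably from accumulated luciferase, hides most induction. The reporter is also weak without an extra B-type regulator.

Redo the mapping with an earlier start and ARR2. For each 200,000 protoplasts, use 3 µg reporter, 1 µg ARR2 plasmid and 1–2 µg fragment, keeping total DNA constant across four to six replicates. At six hours, split each transfection in two, add 200 µM D-luciferin and start recording. An hour later, add 1 µM trans-zeatin or mock and follow the light for ten hours.

Subtract the mock area from the zeatin area to get S, then score each fragment as 1 − S(ARR2 plus fragment)/S(ARR2). ARR2 without a fragment should respond strongly, and adding ARR22 should block that response.

Choose the smallest fragment that inhibits like the full-length protein. Before dismissing the others, confirm their expression and titrate ARR22, since this assay's sensitivity to partial inhibition is less well established.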